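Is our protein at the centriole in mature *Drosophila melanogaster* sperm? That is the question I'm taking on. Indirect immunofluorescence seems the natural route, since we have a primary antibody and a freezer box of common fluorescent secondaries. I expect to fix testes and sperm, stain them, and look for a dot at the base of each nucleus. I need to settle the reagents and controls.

I can't just grab a secondary from the box. Most goat and donkey IgG conjugates put a dot at the mature fly sperm centriole even when the primary is left out, so seeing one wouldn't answer my question. Secondaries made of chicken IgY or alpaca VHH avoid this.

My no-primary control also has to be read on mature sperm, since spermatocytes and early spermatids can give false reassurance. I'll buy an IgY or VHH conjugate, image it alone beside unstained sperm at identical settings, and validate the primary separately against matched nonimmune IgG.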